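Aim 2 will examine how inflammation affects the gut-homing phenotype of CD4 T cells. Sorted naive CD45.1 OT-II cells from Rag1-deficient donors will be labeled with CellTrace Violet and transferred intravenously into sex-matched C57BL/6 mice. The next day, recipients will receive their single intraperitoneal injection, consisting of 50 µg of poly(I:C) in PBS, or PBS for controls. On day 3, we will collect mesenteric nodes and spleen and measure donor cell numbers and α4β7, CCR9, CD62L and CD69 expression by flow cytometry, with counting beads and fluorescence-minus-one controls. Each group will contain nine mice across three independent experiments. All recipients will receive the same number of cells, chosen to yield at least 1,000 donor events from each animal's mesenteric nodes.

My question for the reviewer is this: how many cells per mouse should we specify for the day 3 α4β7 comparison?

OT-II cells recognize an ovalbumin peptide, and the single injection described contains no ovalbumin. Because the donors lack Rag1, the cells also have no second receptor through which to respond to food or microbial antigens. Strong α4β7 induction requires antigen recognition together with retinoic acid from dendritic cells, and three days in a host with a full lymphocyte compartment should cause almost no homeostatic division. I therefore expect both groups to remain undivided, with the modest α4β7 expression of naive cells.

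Any shift with poly(I:C) will then reflect inflammation acting on unprimed cells or their distribution, which is a reasonable thing for this aim to measure. The remaining question is whether a large transfer carries a penalty. If the mice were immunized, it could, because the number of cells responding to the same peptide can influence their differentiation. With no ovalbumin, there is no priming for precursor number to bias, and even a million donor cells are a small addition to the host's T cell pool.

The practical risk is too few events, since no expansion will rescue a small input. Suppose that 0.5 to 1% of the transferred cells settle in the mesenteric nodes and that a third of those reach the cytometer. A million cells would yield roughly 1,700 to 3,300 events, leaving some room for variation among mice and for redistribution after poly(I:C).

I recommend one million viable cells for every recipient, with the injections unchanged. Because those recovery figures are estimates, collect the whole mesenteric chain and acquire all of it.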